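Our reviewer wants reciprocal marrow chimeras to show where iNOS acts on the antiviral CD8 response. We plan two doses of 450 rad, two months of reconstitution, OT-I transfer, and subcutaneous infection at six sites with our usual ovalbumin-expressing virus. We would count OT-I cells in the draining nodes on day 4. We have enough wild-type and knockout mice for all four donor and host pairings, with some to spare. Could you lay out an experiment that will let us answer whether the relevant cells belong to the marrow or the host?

The usual approach assigns the gene's effect to whichever compartment changes the OT-I count, but these chimeras have a defect that intact knockouts lack. Irradiated iNOS-deficient hosts given wild-type marrow fail to trap lymphocytes and hold far fewer specific cells on day 4 than all-wild-type chimeras. Intact knockouts hold about double the wild-type number, in nodes that appear to swell normally. Counts alone could lead you to tell the reviewer, without good grounds, that host iNOS supports proliferation.

1. Make all four pairings, and reserve uninfected mice in every one. This is the essential addition, because each pairing needs its own baseline. Irradiate the hosts together and divide each marrow preparation between both host genotypes.

2. Run unirradiated wild-type and knockout mice alongside, so that the intact phenotype is there for direct comparison.

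3. On day 4, pool the six draining nodes from each mouse, and take the matching six from uninfected mice. Record total cells as well as OT-I cells.

4. Before interpreting OT-I numbers, divide infected by uninfected total cells for each pairing. Compare the two host genotypes given wild-type marrow. If the rise is clearly smaller in knockout hosts, their OT-I counts cannot simply be called expansion. Poor recruitment could explain low counts, as could weak priming, and these controls won't separate the two.

5. Compare the direction of each chimera's effect with that of the intact knockout, including chimeras whose nodes swell. Expect wild-type hosts with knockout marrow to trap lymphocytes yet give strongly reduced specific responses. Neither reciprocal chimera reproduces the intact increase.

6. If the reviewer needs a named cell type, cell-specific deletion without irradiation is the first thing to try. Check its swelling and direction in the same way.

In your reply, show swelling and intact responses beside the chimera counts, and state that the host contribution, including stroma, is unresolved wherever swelling fails.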